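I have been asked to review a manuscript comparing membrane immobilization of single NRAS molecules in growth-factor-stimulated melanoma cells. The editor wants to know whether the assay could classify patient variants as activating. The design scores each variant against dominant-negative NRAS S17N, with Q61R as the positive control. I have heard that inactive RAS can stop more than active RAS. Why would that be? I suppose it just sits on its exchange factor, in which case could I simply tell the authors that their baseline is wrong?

The usual approach treats the inactive mutant as the floor, but a protein that cannot signal can still stop. In SW48 cells given EGF, KRAS S17N spends more time briefly trapped than wild-type or oncogenic KRAS. A baseline like that could make activating variants look harmless.

My supposed mechanism is the best candidate, though I was too quick to call it the answer. S17N binds exchange factors unusually tightly and gathers beside SOS1 after stimulation, and SOS1 is often trapped itself. That evidence is circumstantial. The mutant also binds nucleotide poorly, and might cluster or stick to other membrane components without SOS1.

Nor can I declare this baseline wrong. Labs have had mixed results with the effect, and NRAS in melanoma could go either way. The authors need to test it, so I will request the following.

First, they should express S17N, wild-type and Q61R at matched levels and remove serum for 1 hour. They should then track about 20 cells per construct, before and after stimulation, using 3.5 minutes for 10 nM EGF or a time suited to their growth factor. The decisive comparison is the fraction of time S17N spends trapped against that of starved, unstimulated wild-type.

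If S17N is clearly higher, they should rescore every variant against that resting wild-type, which is a serviceable reference without being necessarily superior in general. Starved wild-type with the receptor blocked would also do. For the EGF receptor, that means 100 nM cetuximab from 12 hours before imaging until the end. They should then confirm their activity calls by pulling down GTP-bound NRAS.

I will recommend major revision, with the claim about patient variants conditional on this comparison.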